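A bacterial geneticist would naturally assume that a sensor kinase mutant giving normal reporter output has a healthy enzyme. Yet the purified protein can prove badly impaired. Its leftover activity drives the reporter fully, and any output so easily satisfied will conceal a large loss.

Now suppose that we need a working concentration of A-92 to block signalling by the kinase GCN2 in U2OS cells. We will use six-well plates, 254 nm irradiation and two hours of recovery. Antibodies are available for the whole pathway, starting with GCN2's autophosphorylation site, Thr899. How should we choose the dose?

Again we must judge a weakened kinase through an output that might stay at maximum. The drug replaces the mutation, but here the match bends. In the bacterial case, measuring self-phosphorylation rates solves the problem. Here, self-phosphorylation accumulated in cells can be the misleading output, possibly because a trickle of activity sustains it. Follow Thr899 and you may discard an effective drug, or climb to doses that themselves stress cells.

A-92 can block phosphorylation of the substrate eIF2α while Thr899 barely changes. Not every laboratory agrees, so check yours. Run vehicle and doubling doses from 1.25 to 20 µM, with and without irradiation, and blot for phospho-Ser51 and total eIF2α. Take the lowest dose that prevents the induced rise in their ratio without raising it in unirradiated cells.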